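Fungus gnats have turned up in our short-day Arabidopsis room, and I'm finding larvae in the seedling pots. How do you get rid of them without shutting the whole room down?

Drench the pots with Bti (Bacillus thuringiensis israelensis, such as Gnatrol) and water less. You can keep the room running, but treat everything at once, because the life cycle takes three to four weeks.

1. Apply Bti at the label rate weekly for at least four weeks, since it kills only feeding larvae. Mix it fresh and wet the top layer of soil, where they live.
2. Let the surface dry between waterings as far as the seedlings tolerate, drain the trays and remove domes promptly.
3. Put yellow sticky cards at pot height and count the catch weekly. Expect a clear drop in two to three weeks.
4. Bag and remove old plants and badly infested pots, and clean up algae, spilled soil and drains.
5. Keep potting mix sealed, and freeze or autoclave it if it seems to be the source.

If numbers stay high, add Steinernema feltiae nematodes to moist soil and repeat after two weeks. Stratiolaelaps predatory mites are good for prevention afterward. A potato slice left on the soil for two days draws larvae up and shows which trays still need attention.

If you study defense, avoid imidacloprid, which can alter plant defense responses. Treat controls identically, and resow badly chewed batches, since root damage can skew results.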